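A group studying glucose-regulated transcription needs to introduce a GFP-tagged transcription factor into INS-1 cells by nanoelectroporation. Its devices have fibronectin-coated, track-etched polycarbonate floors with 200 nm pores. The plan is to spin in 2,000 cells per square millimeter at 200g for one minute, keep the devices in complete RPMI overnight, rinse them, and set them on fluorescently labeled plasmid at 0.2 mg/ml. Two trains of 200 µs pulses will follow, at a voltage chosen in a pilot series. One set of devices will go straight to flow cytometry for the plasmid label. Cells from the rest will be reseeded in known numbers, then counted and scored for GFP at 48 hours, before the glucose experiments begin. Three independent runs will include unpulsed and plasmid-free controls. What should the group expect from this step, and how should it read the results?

Delivery through these pores depends on close contact between cells and membrane. The plating density allows 500 square micrometers per cell, ample for INS-1 cells to form a single layer, and spinning followed by a night on fibronectin should give good attachment. Some clumping is possible, but crowding is an unlikely cause of failure. Supercoiled plasmid can be driven through 200 nm pores, and the pilot series addresses the balance between permeabilization and injury.

Immediate flow cytometry will probably show many labeled cells, but that signal includes DNA stuck to the surface or stranded in the cytoplasm. Unpulsed controls account for passive sticking, though not for DNA pressed against the membrane by the field. GFP at 48 hours additionally requires nuclear entry, transcription and a tolerable amount of the fusion protein, so a considerably smaller positive fraction would be unsurprising. Counts after reseeding will reflect survival and growth from that point, omitting cells lost on the device.

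The untested requirement is that the labeled plasmid remains a good template. As written, the same material serves both readouts. Dyes attached along DNA can impede transcription, to a degree that depends on the chemistry and labeling density, neither of which is given. Light labeling may be harmless, but heavy labeling could produce excellent apparent delivery with little GFP. Neither control would expose this, and three runs would simply reproduce it, tempting the group to raise the voltage and injure cells that were already receiving DNA.

The group should proceed, reserving labeled plasmid for the immediate flow measurement and using unlabeled plasmid, at the same concentration and pulse settings, for the reseeded cells. The label-positive percentage should be read as a generous estimate of delivery. The number of live cells with GFP at 48 hours, relative to the number reseeded, is the yield on which to plan the glucose experiments.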